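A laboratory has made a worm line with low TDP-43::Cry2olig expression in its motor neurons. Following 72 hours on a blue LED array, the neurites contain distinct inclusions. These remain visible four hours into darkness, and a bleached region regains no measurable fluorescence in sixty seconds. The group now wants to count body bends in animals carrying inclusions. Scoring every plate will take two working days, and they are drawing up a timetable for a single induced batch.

Count the inclusions across a full day of darkness, and fit the scoring inside their measured lifetime. The reason follows from what each observation can detect.

Suppose material leaves an inclusion with half-life h. The fraction lost in time t is 1 − 2^(−t/h). For h = 360 minutes, a one-minute recording covers a loss of about 0.2%, which disappears in the noise. Over 24 hours, the same process removes about 94%. Thus a permanent inclusion and a temporary one can give identical bleaching traces, and both can be visible at four hours.

Real loss need not be exponential. These inclusions can remain immobile through six hours and dissolve near twelve, with fluorescence eventually becoming mainly nuclear. That figure is qualitative and other laboratories' results are mixed, so derive the window from your own counts.

1. Blue imaging light can renew clustering, so assign different animals to 0, 1, 6, 12, 16 and 24 hours after lights-off.
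2. Long illumination can temporarily immobilize the tag itself, so follow Cry2olig-only animals in parallel.
3. Counts grow with the length inspected, so always use the same span, such as 20 micrometers from the soma. Call the illuminated mean N(t).
4. Some inclusions may arise without light. Age-matched unilluminated animals supply that background, D(t), leaving N(t) − D(t) attributable to induction.
5. Dividing by the initial excess gives the surviving fraction, R(t) = [N(t) − D(t)] / [N(0) − D(0)].
6. Degeneration could also lower R, so confirm reversal by finding mainly nuclear signal in intact neurons.
7. Stagger batches so that scoring occurs while R is near one, and image siblings at each session. Pending the curve, score immediately and stop within six hours.
8. Both the fusion and the activated tag can hinder movement, so score dark-kept fusion worms and illuminated Cry2olig-only worms too.

Second-day scores from a single batch belong to a recovery experiment, in which lingering deficits may reflect earlier injury.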